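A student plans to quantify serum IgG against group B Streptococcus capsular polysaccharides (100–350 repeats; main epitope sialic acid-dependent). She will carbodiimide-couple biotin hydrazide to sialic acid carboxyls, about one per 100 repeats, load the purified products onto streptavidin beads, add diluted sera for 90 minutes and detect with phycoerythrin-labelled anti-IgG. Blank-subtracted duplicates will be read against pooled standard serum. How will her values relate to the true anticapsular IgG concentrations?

Her values should track the true anticapsular IgG concentrations, because bead fluorescence rises with bound IgG and the standard curve converts that signal into concentration.

The coupling chemistry could undo this, since it modifies the very sialic acid carboxyls on which the main epitope depends. Heavy substitution would destroy binding sites and underestimate antibodies directed at them. Here, however, only about one repeat in 100 is biotinylated, giving roughly one to four biotins per chain and leaving about 99% of repeats without one. Even if each attachment and its streptavidin obscured several neighbouring repeats, long stretches of native polysaccharide would remain accessible. The standard serum also binds the same beads, so a small loss of sites affects standards and samples alike.

The straightforward reading therefore holds. Readings within the working range, multiplied by their dilution factors, should estimate the true concentrations well, within ordinary assay error. They will be in µg/ml if the pool has assigned serotype-specific values, and otherwise in units relative to the pool.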